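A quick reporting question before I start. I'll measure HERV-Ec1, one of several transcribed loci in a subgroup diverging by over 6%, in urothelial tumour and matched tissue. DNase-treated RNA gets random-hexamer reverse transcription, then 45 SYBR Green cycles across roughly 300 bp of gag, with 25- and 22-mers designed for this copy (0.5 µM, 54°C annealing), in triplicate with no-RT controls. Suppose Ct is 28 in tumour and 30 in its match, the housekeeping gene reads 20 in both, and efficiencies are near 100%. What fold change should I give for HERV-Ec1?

I get a ΔCt of 8 in tumour and 10 in its match, so ΔΔCt is −2. Both signals arrive well before cycle 45, so the late plateau doesn't affect them.

Could sibling loci be contributing? At 6% divergence, 47 primer bases would carry about three mismatches even if placed blindly, and primers designed for this copy should exploit more, particularly near their 3′ ends. Annealing at 54°C tolerates isolated internal mismatches, but well-placed ones typically cost roughly five to ten cycles or more. An equally abundant sibling would then contribute about 3% at most, and would need to be tens to hundreds of times more abundant to rival the target. That seems unlikely to explain the difference. The amplicon should hold roughly 18 distinguishing bases, so sequencing it would readily confirm its identity.

I also consider residual DNA, since this assay can't distinguish it from cDNA. No-RT controls that are blank or beyond about cycle 35 would limit it to roughly 3% of the weaker signal.

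With those controls clean, I'd report approximately fourfold higher HERV-Ec1 RNA in this tumour than in its matched tissue, normalized to the housekeeping gene.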